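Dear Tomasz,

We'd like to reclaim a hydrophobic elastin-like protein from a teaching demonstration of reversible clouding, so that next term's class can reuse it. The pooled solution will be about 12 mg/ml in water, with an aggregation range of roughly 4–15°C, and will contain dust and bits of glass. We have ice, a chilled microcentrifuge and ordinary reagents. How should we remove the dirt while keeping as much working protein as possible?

Dear Beatriz,

You want to settle out dirt from a solute that is itself starting to form particles, even when chilled. In such mixtures, duration affects what gets separated. Coarse matter drops promptly, while the solute's own aggregates probably continue arriving long afterward, however clear the liquid looks.

Once your dust and glass are down, further spinning would therefore only deplete the stock. Going by the one construct with estimates available, a thorough half hour could take a third of it, and you might put that down to wear from classroom use.

A brief cold spin should leave you most of the protein. Chill the pool thoroughly, spin an aliquot for 2 minutes at 4°C and 17,000 g, and lift off the supernatant immediately. Budget for about four fifths back, checking by gel against an equal volume of unspun solution. If the dirt is gone, treat the rest identically. Rely on the short run and leave urea on the shelf, since 4 M can prevent the very clouding your students are meant to see.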